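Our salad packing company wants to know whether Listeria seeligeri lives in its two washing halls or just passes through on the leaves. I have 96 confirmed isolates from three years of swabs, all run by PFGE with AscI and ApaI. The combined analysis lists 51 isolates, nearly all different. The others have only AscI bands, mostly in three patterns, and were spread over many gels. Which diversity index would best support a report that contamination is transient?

Best answer: Your missing ApaI profiles are concentrated in three AscI patterns across many gels. That suggests a property of the strains, and your software has probably discarded your best candidates for residents. An index calculated on the remainder would overstate diversity. Whole clones of L. innocua can behave this way. The evidence is narrow and may not extend to L. seeligeri, so check as you go.

1. Restore every isolate with an acceptable AscI pattern. This matters most. Cluster on AscI alone with Dice similarity, UPGMA and 1.5% position tolerance, and group indistinguishable patterns.

2. Repeat each failed digest once from a fresh plug, beside a control known to cut with ApaI. Your XbaI-digested size standard cannot test ApaI activity. If the control fails, fix the run. If neither enzyme cuts the sample, suspect the plug.

3. If ApaI fails again while the control works and the same plug cuts with AscI, enter "ApaI non-typeable". Keep the isolate and stop repeating.

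4. Define pulsotypes as the AscI pattern plus the ApaI pattern or non-typeable status. Keep "not tested" separate, and confirm that the software retains entries without ApaI bands. Flag typeable and non-typeable isolates with the same AscI pattern as possibly related.

5. Check representatives from different halls and dates by multilocus sequence typing or genome sequencing, because failing alike does not make isolates identical. Matching sequence types are supportive but can be less discriminating than AscI. Genomes resolve more.

6. Judge persistence within each hall against a threshold chosen beforehand, such as recurrence over at least six months. Mark calls based on one enzyme. Repeated arrival on leaves could also explain recurrence.

Finally, tabulate failures by AscI type and by run. Those tracking a type suggest biology, while those tracking a run suggest a technical fault. Compare your persistence list with one from AscI alone, and account for every type that vanishes before calculating diversity.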